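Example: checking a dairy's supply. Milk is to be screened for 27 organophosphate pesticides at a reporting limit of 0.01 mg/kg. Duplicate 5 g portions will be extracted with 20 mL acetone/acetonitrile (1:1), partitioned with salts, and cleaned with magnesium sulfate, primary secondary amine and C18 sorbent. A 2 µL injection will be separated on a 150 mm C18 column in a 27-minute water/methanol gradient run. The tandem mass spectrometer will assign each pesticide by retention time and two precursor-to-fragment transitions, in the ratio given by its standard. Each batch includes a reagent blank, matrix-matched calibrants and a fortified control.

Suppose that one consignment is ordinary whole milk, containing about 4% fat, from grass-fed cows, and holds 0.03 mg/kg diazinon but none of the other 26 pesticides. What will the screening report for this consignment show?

A diazinon molecule in this milk, being lipophilic, starts mostly in the fat globules. When acetone and acetonitrile arrive, the proteins precipitate, the globules are disrupted, and it moves into the solvent within minutes. It could be held back by undissolved fat, but there is only about 0.2 g of fat against 20 mL of solvent. Salting out keeps it in the organic layer, where the solvent is too strong for C18 to retain much of it.

It has no acidic group to bind the amine sorbent, and brief contact with that mildly basic surface causes little hydrolysis. It then waits for injection in a largely dried, enzyme-free extract, still as intact diazinon. Two-thirds would have to be lost to bring it below the reporting limit. Losses of roughly 10 to 20% are more plausible, and the fortified control would expose a large one.

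On the column, it travels with surviving milk components, including compounds derived from grass. Could one of these be mistaken for another pesticide? It would need the same retention time, precursor mass, two fragments and fragment ratio, with a signal equivalent to at least 0.01 mg/kg. A stray peak in one transition is possible, but a complete match is very unlikely for the lipids and pigments of ordinary milk. The reagent blank would miss such interference, although anything common to milk would also appear in the matrix-matched calibrants. Those calibrants also compensate for the competition for charge that diazinon meets in the ion source.

The report should show diazinon at about 0.03 mg/kg in both portions, perhaps slightly lower if uncorrected for recovery, with its identity confirmed by retention time and ion ratio. The other 26 pesticides will be reported as below 0.01 mg/kg.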